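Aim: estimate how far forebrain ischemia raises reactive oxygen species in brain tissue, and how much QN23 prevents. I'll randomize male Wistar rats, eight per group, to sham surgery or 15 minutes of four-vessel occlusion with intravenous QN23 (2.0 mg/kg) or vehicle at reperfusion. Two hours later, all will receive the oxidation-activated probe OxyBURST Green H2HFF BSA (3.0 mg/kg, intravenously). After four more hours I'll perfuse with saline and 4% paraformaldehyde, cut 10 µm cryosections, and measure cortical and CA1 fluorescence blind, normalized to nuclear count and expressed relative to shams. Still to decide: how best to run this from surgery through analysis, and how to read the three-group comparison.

Expressing fluorescence relative to shams assumes that every brain receives the same amount of probe. This dye is attached to albumin, about 66 kDa, which an intact blood-brain barrier almost entirely excludes. After saline perfusion, sham sections will contain little beyond autofluorescence and vessel-associated residue. Forebrain ischemia can open the barrier during your labeling window, to different degrees in CA1 and cortex. Because baseline entry is so low, modest leakage could raise the signal severalfold with no change in oxidant production. Dye already oxidized in the stock or circulation would enter too, and nuclear counts correct for none of this.

The error also won't cancel between the ischemic groups. If QN23 protects the barrier, less probe will enter, which will look just like oxidant scavenging.

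Timing is a smaller concern. Labeling from two to six hours misses the early reperfusion burst, although it is reasonable for studying later oxidation.

I would expect vehicle to be brightest, shams dimmest and QN23 intermediate if it protects, but that pattern would reflect leakage and oxidation together and could not quantify either effect you want. Keep the three groups, give shams vehicle, control temperature and confirm ischemia by consistent criteria. Make the primary endpoint independent of delivery, such as F2-isoprostanes by mass spectrometry in saline-perfused, snap-frozen cortex and CA1, and report it as oxidative damage. That needs unfixed tissue, with an additional early collection if the burst matters. If you keep OxyBURST, co-inject albumin carrying an oxidation-insensitive far-red label, mask the vessels and include probe-free controls. The green to far-red ratio can help compare QN23 with vehicle, but will be unreliable in shams, where the denominator is near zero. If both colors fall proportionally with QN23, you have evidence of reduced albumin entry, without evidence of reduced oxidation.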